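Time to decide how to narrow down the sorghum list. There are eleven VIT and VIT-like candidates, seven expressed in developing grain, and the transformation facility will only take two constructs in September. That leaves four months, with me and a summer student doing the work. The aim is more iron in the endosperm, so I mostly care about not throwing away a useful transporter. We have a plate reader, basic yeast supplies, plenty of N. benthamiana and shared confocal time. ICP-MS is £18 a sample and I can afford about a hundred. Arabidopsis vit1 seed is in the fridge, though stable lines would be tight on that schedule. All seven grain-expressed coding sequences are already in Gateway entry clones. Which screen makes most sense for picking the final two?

I'd screen all seven by complementation of yeast ccc1, localise them in N. benthamiana in parallel, and spend the ICP-MS budget on the infiltrated leaves. That gives a transporter that fails in yeast a second chance. Skip the Arabidopsis lines, which would arrive too late.

In month one, obtain ccc1 and its parent in the DY150 background (a W303 derivative), even if you have to ask another lab. The BY4741 deletion collection strain can miss rescue by some VIT-like proteins, so if you start with it, retest negatives in DY150 before dropping them. Meanwhile, recombine into pYES-DEST52 and a 35S GFP vector, checking stop codons before choosing the fusion end. In month two, spot three transformants each on galactose medium with 0, 3, 5 and 7 mM ferrous sulfate, alongside empty vector and AtVIT1. Image leaves two to three days after infiltration with a tonoplast marker.

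In month three, measure leaf iron about five days after infiltration, ideally using untagged constructs and iron-fed plants. Seven candidates plus both controls, with six plants each, makes 54 samples (£972), leaving enough to repeat the leaders in month four. Pilot the controls first, since the increase may be small, and request manganese and zinc in the same run.

Favour tonoplast proteins positive in either functional assay, with those positive in both first. Don't rank finely on yeast growth, which partly reflects expression. For ties, choose one VIT and one VIT-like to spread the risk, and drive both with an endosperm promoter.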